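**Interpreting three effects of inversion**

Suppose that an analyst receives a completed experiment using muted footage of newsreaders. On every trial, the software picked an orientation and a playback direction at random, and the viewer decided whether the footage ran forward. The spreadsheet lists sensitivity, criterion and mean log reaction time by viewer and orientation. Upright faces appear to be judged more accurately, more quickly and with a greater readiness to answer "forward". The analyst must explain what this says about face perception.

Such a pattern can arise from two sources at once. Inversion makes facial motion harder to read, which lowers sensitivity. Meanwhile, mixing orientations invites viewers to treat a normal-looking face as a normally playing one, and repeated switching may particularly hinder inverted trials. Attributing all three effects to face processing therefore claims too much.

Report the sensitivity effect, and state that the criterion and timing effects may reflect response association and switching costs. Compare each criterion with zero to locate the bias.

Then repeat the task with orientation blocked. Use identical footage in the two blocks, separate them with a pause, and reverse their order for half the viewers. Keep forward and backward trials equally frequent and unpredictable. Expect sensitivity still to favor upright faces, while the other gaps shrink or disappear. A general preference for "forward" may remain.

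This account rests on limited evidence. The strongest check allocates new viewers randomly to the two designs, matches trial counts, and tests whether the orientation effect differs between them.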